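When a chemical probe only partly blocks a membrane transporter, it is easy to conclude that the modified transporter still works. Yet too little probe may be reaching its site inside the cell. Opening the membrane with enough detergent can make inhibition complete.

Pale leaf hairs mislead similarly. Gently harvested hairs seem short of pectin after brief staining, while vortexed ones colour quickly, probably because damage lets dye in. In both cases, restricted entry passes for a property of the specimen.

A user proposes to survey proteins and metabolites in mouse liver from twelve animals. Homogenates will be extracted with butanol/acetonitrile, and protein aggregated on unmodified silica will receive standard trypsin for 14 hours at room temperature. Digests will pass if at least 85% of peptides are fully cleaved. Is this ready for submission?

This plan also relies on a reagent getting inside something. Trypsin is the probe or dye, and the aggregate may be the barrier, so liver proteins could go unreported. That mechanism is unconfirmed, and the leaf hairs' remedy of waiting longer may not transfer.

With cultured cells, this overnight method scores best on cleavage while identifying 20–25% fewer proteins than rapid digestion. Because liver may differ, we ask for a pilot. Compare four equal aliquots per method, using heat-stable trypsin at 1:10 in rapid buffer for 40 minutes at 60 °C. Replace your cleavage threshold with a ranking by identifications, coverage and reproducibility.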